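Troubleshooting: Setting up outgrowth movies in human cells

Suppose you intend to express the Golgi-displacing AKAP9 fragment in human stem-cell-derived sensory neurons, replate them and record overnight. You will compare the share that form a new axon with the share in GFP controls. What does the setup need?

Plan for possible cell death. In cultured adult rat DRG neurons, this fragment reduces viability enough to prevent long imaging, and dying cells can resemble non-initiators. That is not established in human neurons, so check yours.

Use the fragment for brief readouts in healthy cells. For overnight movies, try CRISPR knockout first, with staining to verify Golgi AKAP9 loss and a non-targeting guide. Count deaths separately, following cells a day past filming. Knockout could just delay harm if losing Golgi AKAP9 is the cause. Accept an outgrowth defect only when survival matches controls.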